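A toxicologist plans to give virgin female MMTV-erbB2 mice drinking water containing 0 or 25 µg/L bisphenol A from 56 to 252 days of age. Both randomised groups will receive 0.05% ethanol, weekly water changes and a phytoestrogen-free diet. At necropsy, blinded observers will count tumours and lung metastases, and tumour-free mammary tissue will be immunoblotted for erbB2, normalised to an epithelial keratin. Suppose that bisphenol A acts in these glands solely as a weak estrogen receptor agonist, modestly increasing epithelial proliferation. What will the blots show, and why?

Let's ask what sets the erbB2 band. The transgene is driven by the MMTV long terminal repeat, which is hormone responsive, so we might suspect that an estrogen mimic would turn it up and accelerate tumours simply by supplying more oncogene. But its hormone response elements respond to glucocorticoid, progesterone and androgen receptors. It has no classical estrogen response element, so a compound acting solely through the estrogen receptor has no direct way to drive it.

Could we get there indirectly? Estrogen signalling can induce the progesterone receptor, which does act on this promoter. However, these intact females already cycle through their own, much more potent estradiol. At roughly 4 mL of water a day for a 25 g mouse, we are adding about 4 µg/kg daily of a weak agonist, most of it conjugated on first pass. That is unlikely to shift progesterone signalling enough to show on a blot.

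Now we consider the denominator. More proliferation can mean more epithelium relative to fat, which would raise erbB2 per milligram of gland without changing expression per cell. The epithelial keratin rises along with it, so our ratio largely removes that effect, particularly with a luminal keratin such as K8 or K18.

We should therefore expect erbB2 in both groups at about the same keratin-normalised level. The raw erbB2 and keratin bands may both be slightly stronger with bisphenol A, because it adds epithelial cells without appreciably increasing transgene output per cell. Any tumour acceleration would then fit estrogenic promotion of erbB2-expressing cells rather than a promoter artefact.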